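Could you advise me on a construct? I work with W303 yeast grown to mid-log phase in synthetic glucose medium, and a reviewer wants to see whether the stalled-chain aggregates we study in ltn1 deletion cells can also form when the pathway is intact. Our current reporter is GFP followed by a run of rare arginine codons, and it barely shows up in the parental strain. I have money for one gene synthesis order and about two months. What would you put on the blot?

Spend the order on a carrier that remains plentiful without lysines. Simply stripping them from your GFP will permit CAT tailing, Rqc2's addition of alanine and threonine, but that protein accumulates badly and is unlikely to show aggregates in plain extracts.

1. Order HA-tagged Protein A ZZ, followed by a hammerhead ribozyme and in-frame GFP. Swap all lysines upstream of the ribozyme for arginines, using yeast-preferred codons.
2. Include a lysine-containing twin, plus a version of each that stops before the ribozyme.
3. Run those stop versions first, and proceed if their bands are comparable.
4. Spin lysates for five minutes at roughly 1,000 g, because 16,000 g removes aggregates. Boil in SDS, transfer the stacking gel too, and detect HA.
5. Look for tailed chains just above the carrier and aggregates far higher. Both should vanish without RQC2, while the stalled twin should be largely degraded.

Support for this design is qualitative, so pilot it in your strain and retain the pairing of ZZ with the ribozyme.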